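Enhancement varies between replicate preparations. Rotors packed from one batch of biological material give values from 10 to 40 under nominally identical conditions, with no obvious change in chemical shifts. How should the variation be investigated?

Start with radical delivery and glass formation, since neither need affect chemical shifts. Variable residual water is my first suspect because it dilutes both radical and glycerol.

Rerun the best and worst rotors in one session, matching temperature, spinning and microwave power, and measure buildup times and enhancements for both solvent and biomaterial. Slow buildup throughout suggests dilution or radical reduction, so check by EPR, then add radical or freeze sooner. Good solvent enhancement alone indicates poor penetration, calling for finer material and better mixing. With dense cell walls, as in fungal mycelium, even long stirring may not get the radical in, so try grinding in the radical solution for 10 to 15 minutes and remeasure. Poor enhancement of both despite adequate radical suggests ice, so raise glycerol to 60% by volume.

If those checks fail, compare rotor materials, fill heights and noise in the microwave-off spectra. Confirm the fix on three preparations with identical wet mass, stock volume, mixing or grinding procedure and time before freezing.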